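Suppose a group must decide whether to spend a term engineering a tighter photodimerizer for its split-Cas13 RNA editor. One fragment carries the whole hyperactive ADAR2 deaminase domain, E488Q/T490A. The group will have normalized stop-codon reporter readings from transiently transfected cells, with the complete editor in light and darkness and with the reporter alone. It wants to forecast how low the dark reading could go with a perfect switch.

**Can the reporter-only reading serve as the forecast?**

No. Overexpressed E488Q/T490A restores some reporter signal without a guide or Cas13. Perfectly separated fragments would still leave an active deaminase in the cell, and its share of the leak has to be measured.

**Which additional measurements are needed?**

Measure the deaminase-bearing fragment with no guide. Then run that fragment and the complete editor with targeting and non-targeting guides. Keep deaminase expression comparable, normalize to a second luciferase on the reporter plasmid, and sequence RT-PCR products to confirm editing. The lone fragment with the targeting guide indicates what would remain without reassembly. A guide-dependent leak that disappears when the partner is omitted points to reassembly, which the split site also affects.

**What if the guide-free fragment reproduces most of the dark reading?**

A tighter switch would then gain little. Compare deaminase variants in light and darkness, expecting quieter ones to lose induced signal too. The group should postpone the dimerizer project and adopt a variant only if enough induced editing remains.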